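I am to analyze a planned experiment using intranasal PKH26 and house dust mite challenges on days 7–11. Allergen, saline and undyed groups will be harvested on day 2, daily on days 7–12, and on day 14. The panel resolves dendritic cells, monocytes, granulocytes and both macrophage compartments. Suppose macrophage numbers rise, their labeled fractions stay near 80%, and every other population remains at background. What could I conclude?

A clean specificity result in a provoked tissue makes me ask when it was obtained. Brief effects can be gone before anyone looks. Here, dendritic cells can carry dye during the challenges alone, with monocytes and granulocytes giving no warning, and could be mistaken for residents.

For that to escape us, the challenge week would have to go unsampled, or dendritic cells unexamined. But this schedule reads them in allergen-exposed mice on every challenge day. Background values across those harvests are exactly what passing the specificity check means.

I can therefore use the ordinary interpretation, with no additional cohort. Interstitial labeling near 80% is plausible with this route. I will compare each compartment with its own day 2 value and report that rising numbers with a stable labeled fraction suggest local proliferation.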